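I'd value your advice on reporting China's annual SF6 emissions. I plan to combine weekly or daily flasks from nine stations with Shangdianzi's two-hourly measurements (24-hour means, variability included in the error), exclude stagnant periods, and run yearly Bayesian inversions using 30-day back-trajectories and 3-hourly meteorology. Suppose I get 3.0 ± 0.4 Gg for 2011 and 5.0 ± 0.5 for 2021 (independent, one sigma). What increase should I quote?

I'll start by asking whether the 24-hour averaging could distort the change. A plume lasting a few hours loses its peak in a daily mean, but its contribution to the integrated enhancement is retained. Transport across 500 to 1,500 km at roughly 5 m/s takes one to three days, so daily means still resolve most of the weather-driven variation that constrains a national total. Shallow night-time boundary layers are harder to model, but excluding stagnant periods removes the worst cases, and including within-day variability downweights spiky days. I'd just make sure the model is averaged over the same retained hours.

To erase a 2 Gg rise, the averaging would have to bias the two years differently by about 40% of the 2021 total. I'd roughly expect window effects of a few percent to ten percent, mostly in the same direction in both years, so this doesn't change the answer.

I also wonder whether 30 days is long enough. Air generally crosses China within about a week, and older emissions mostly join the background. SF6 lasts around a thousand years or more, so loss in transit is negligible.

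With independent errors, the uncertainty on the difference is the square root of 0.4² + 0.5², or 0.64 Gg. I would quote an increase in annual emissions of 2.0 ± 0.6 Gg (one sigma) between 2011 and 2021. That is about 3.1 sigma, with a 95% interval of roughly 0.7 to 3.3 Gg. In relative terms it is about 67%, with a one-sigma uncertainty of roughly 28 percentage points.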